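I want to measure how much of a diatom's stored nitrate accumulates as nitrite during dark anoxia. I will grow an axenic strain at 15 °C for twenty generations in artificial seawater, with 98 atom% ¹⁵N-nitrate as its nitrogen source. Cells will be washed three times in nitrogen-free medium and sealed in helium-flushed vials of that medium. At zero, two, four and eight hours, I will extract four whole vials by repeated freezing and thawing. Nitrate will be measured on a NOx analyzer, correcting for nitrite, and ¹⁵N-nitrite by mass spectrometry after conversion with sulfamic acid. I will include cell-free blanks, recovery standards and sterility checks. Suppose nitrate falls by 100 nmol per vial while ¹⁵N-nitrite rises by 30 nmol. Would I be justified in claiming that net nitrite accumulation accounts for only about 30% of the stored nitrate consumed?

Your ratio compares labelled nitrite with total nitrate, so it holds only if the stored nitrate carries the label. An old, unlabelled store would produce nitrite that your isotope measurement missed. After twenty generations, however, the original material has been diluted about a millionfold, and the store should match the medium at 98 atom%. Correcting for the remainder turns 30 nmol into about 30.6. Sulfamic acid makes each N₂ molecule from one nitrite nitrogen and one of its own, so there is no hidden factor of two.

Could nitrate appear to be consumed when it has merely moved? Anoxic cells may leak, but you extract whole vials, so nitrate and nitrite count whether they are inside or outside the cells. Three washes in nitrogen-free medium should leave little external nitrate to be mistaken for the store. You also correct the analyzer reading for nitrite, without which the product would conceal part of the nitrate loss. Repeated freezing and thawing should release both small ions, your recovery standards will expose losses in handling, and the blanks and sterility checks cover background contamination and bacterial activity.

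The cells can also reduce nitrite onward to ammonium under the same dark, anoxic conditions that promote its formation. Much more than 30 nmol, possibly the entire 100, may thus have passed through nitrite. That would undermine a statement about total nitrite production, but you are claiming net accumulation, which is precisely what remains after further reduction. You do not need to identify the other 70 nmol to make that claim, although you could not call it ammonium from these measurements alone. The fraction may change during the incubation, and your time course will show whether it does.

Provided the controls you have planned behave, I see no bias likely to shift the answer materially. Yes, you can say with confidence that net nitrite accumulation accounts for about 30% of the stored nitrate consumed over that interval, with the uncertainty given by your replicate vials.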